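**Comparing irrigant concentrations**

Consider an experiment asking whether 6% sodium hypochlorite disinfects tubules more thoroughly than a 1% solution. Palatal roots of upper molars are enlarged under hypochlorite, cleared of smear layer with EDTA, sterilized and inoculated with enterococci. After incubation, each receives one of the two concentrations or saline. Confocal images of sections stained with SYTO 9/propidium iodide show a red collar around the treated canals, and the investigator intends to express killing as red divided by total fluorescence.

Such a collar can appear without bacteria. Hypochlorite, particularly with EDTA, erodes dentin, which may then stain red in a fading gradient. The ratio can therefore credit tissue damage as disinfection.

Prepare roots using only saline, brief sonically activated 17% EDTA and ultrapure water. Where hypochlorite is the treatment, allow for overstated killing. Because the artifact is sparsely documented, measure it in uninfected roots given each concentration and imaged identically; saline controls cannot substitute. Score only bacteria inside tubules, confirming that uninfected roots register almost none. Failing that, report fluorescence as confounded and rely on culture.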